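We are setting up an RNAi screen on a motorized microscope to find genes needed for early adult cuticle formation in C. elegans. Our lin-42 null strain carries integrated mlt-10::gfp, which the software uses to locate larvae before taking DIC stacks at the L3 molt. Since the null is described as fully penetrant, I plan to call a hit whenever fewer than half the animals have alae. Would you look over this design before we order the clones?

Your empty-vector controls could pass that cutoff. Integrated multicopy mlt-10::gfp can itself leave most lin-42 nulls without precocious alae, so the unmarked penetrance is the wrong baseline. Before screening, image about 20 marked and 20 unmarked nulls on control RNAi, matching feeding and stage. Compare both any alae and complete alae by Fisher's exact test. If the marker shifts either, try elt-5::his-24::mCherry, which appears to spare the phenotype. The evidence is limited to one null allele, so check the replacement too. Set your cutoff from the validated strain, and confirm every hit without a reporter.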